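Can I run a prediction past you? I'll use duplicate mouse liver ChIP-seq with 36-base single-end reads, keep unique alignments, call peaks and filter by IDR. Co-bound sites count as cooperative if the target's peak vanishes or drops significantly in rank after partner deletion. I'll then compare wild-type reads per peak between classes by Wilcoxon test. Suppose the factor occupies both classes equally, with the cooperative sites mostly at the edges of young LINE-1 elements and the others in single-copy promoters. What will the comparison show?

Your comparison assumes that a bound fragment is equally likely to be counted in either class, and here it isn't. Young LINE-1 copies in mouse are numerous and nearly identical, so many 36-base reads from them align to several places and will be discarded. Reads from single-copy promoters will mostly survive. A site at an element's edge can still be called from its unique flank, while losing much of the signal on the repeat side.

That loss need not be large to matter, since with hundreds of peaks a Wilcoxon test can detect a modest systematic shift. For a summit right at the boundary, you could lose roughly half the reads, with less lost for summits farther into the flank. Mappability largely cancels when you compare the same locus in wild type and knockout, but it does not cancel between different loci. Both duplicates share the bias, so IDR won't remove it, and neither will library-size normalisation.

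Your classification could reinforce the effect. Peaks that have lost reads sit nearer the calling threshold and are more likely to vanish in the knockout by chance, enriching the cooperative class for low counts. Open promoters also tend to be recovered well in ChIP, which pushes the comparison in the same direction.

You will most likely see significantly fewer wild-type reads at the cooperative sites, by up to roughly twofold, despite equal occupancy. It would look like weaker binding but would mainly reflect discarded reads. Calculate 36-base mappability across each peak, then compare sites matched for it or count over mappable positions only. Dividing by input processed with the same filter also helps, provided its coverage is adequate, and longer paired-end reads would recover many boundary fragments by anchoring them in the flank. The difference should shrink substantially after correction.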